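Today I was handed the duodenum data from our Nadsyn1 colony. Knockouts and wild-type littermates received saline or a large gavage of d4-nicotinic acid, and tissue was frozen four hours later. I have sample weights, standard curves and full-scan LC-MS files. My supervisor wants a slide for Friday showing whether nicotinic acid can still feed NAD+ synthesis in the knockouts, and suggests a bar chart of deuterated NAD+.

Would an empty bar mean no synthesis? It wouldn't here. BST1 can take nicotinic acid riboside (NAR), discard its deuterated base and attach endogenous nicotinamide. That yields nicotinamide riboside (NR), which skips the missing enzyme and makes label-free NAD+.

So my slide needs stacked bars of absolute NAD+, with saline beside each dosed group. I'll convert M+0 through M+4 to pmol/mg after natural-abundance correction. For each genotype I'll subtract the saline mean from the dosed mean for the unlabeled, labeled and whole pools, and attach confidence intervals. The whole-pool difference is my headline.

The stacks then speak to mechanism. Wild types should gain chiefly M+3, having lost one deuterium through redox cycling. If knockouts gain chiefly M+0, I'll look for increased labeled NAR and unlabeled NR before proposing exchange. Otherwise, they might simply be consuming less NAD+. I'll inspect nicotinamide too, because any label there could be swapped back in.

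Support for this route in animals is still limited. I'll call BST1 a candidate until we see whether removing it abolishes the gain.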